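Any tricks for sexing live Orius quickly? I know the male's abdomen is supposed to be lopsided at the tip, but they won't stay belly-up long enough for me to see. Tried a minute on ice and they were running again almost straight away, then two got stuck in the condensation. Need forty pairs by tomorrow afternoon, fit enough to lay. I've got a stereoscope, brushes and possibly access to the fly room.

Use the fly room's CO2 pad, which keeps them still and dry.

1. Knock down five to ten at a time on low flow, keeping exposure to two or three minutes.
2. Roll them over with a fine brush at 20 to 40 times magnification. Males have a curled, lopsided tip, while females are symmetrical with a midline ovipositor.
3. Sort today if possible, with five to ten spare pairs, and let them recover overnight with moth eggs and a bean pod.

Without CO2, confine each bug in a small clear dish or gently inside a zip bag, then flip it over. Alternatively, chill them in a dry tube for five to ten minutes and sort on filter paper in a dish kept on ice, changing the paper when damp.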